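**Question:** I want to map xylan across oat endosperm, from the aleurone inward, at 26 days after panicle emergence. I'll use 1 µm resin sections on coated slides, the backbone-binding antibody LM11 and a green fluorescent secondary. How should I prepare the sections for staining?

**Best answer:** Your map will rest on one probe reaching its site in several different tissues. Wherever that site is covered, the target looks scarce, and one uncovering treatment may not suffice. HIV capsids in T-cell nuclei, for instance, stain well only after both displacement of a host protein coat and methanol extraction.

Here, side groups shield the xylan backbone. Removing arabinose with arabinofuranosidase leaves three to four layers beneath the aleurone nearly blank, so you would call them xylan-poor. Yet they label strongly after NaOH, probably because it removes acetyl groups.

Base your map on alkali-treated sections. Swell them in 2 M urea for 30 minutes, wash in PBS, and pilot 0.1 M NaOH for 30–60 minutes at room temperature. Wash until neutral, block and stain. Compare with adjacent enzyme-only and buffer-only sections before interpreting any dark region.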